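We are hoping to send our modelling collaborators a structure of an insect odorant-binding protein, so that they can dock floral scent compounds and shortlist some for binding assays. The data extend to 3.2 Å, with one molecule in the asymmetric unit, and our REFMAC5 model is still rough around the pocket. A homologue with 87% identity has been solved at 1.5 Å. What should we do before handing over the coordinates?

Docking inherits your model's errors, so refine first, using MAKE HYDROGEN NO. Your collaborators can protonate afterwards. Riding hydrogens bring no new parameters, but below this resolution limit of 3 Å, meaning coarser data like yours, they commonly push R free up about half a point. Versions may vary, which paired jobs will reveal. Trust automatic weighting over a small fixed weight. Run 40 cycles restrained to the homologue through ProSMART, then a separate 20 using only jelly-body restraints at sigma 0.01, so the pocket relaxes into your data. Check its difference map before sending.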